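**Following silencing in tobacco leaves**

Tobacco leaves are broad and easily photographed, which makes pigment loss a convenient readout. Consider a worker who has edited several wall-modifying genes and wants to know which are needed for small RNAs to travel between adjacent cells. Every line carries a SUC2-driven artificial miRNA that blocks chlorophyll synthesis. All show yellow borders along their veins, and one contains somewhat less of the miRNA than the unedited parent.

Yellow borders clear none of these genes, because phloem delivery through primary plasmodesmata can conceal faulty secondary plasmodesmata. Instead, produce the miRNA in the epidermis, from which it must cross secondary channels to bleach the mesophyll. ATML1 serves in Arabidopsis, but its specificity needs checking in tobacco.

Cross one such reporter into every line and score partial regreening of the blade, ideally with epidermal silencing preserved. Retain the line with less miRNA until its mesophyll/epidermis miRNA ratio is known. A ratio lower than the parental value suggests restricted passage.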